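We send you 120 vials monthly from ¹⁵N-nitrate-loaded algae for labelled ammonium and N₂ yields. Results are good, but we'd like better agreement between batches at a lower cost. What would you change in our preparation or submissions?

With results already good, I'd keep your method and add a shared control to every shipment. Make one large pool of labelled filtrate, freeze it in single-use portions, and include three each month for ammonium. For N₂, include three vials freshly generated from one ¹⁵N-nitrite standard with sulfamic acid. If these hold steady while your yields move, the variation is probably in the cultures or loading.

In that case, standardise growth phase, harvest hour, loading time and washing. Measure cell number and starting intracellular nitrate for each batch, since stored nitrate varies considerably between cultures. Its labelling may vary too, because old nitrate can survive starvation and dilute the tracer. If you don't already, send three washed time-zero extracts per batch to get the labelled fraction (¹⁵N-nitrate over total nitrate). Divide each product's excess ¹⁵N by that fraction, then express yields against total stored nitrate consumed. Keep vial volume, headspace, preservative and storage time constant, and store gas vials septum down.

For savings, cut duplicate vials from the same bottle before cutting independent cultures. If you only need final yields, start and end points with four cultures per treatment will usually do, whereas rates need at least four time points. Try dropping replicates or time points from your existing data to see whether 80 to 90 vials, controls included, would have given the same answers. Keep preserved spares for reruns.

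Measure ammonium yourselves beforehand so that aliquots contain similar amounts of nitrogen, and send us expected enrichments so we can match standards and limit carryover. Submit each experiment whole, even if that means shipping every other month.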